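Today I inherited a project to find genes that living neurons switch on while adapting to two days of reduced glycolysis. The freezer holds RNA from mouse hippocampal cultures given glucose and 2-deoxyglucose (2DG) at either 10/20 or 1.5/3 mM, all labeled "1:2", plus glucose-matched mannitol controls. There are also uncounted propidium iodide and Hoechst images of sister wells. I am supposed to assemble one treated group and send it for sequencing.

Cultures sharing a glucose:2DG ratio can differ in survival, with more death at lower glucose despite less inhibitor. Pooling these samples could therefore pass off injury as adaptation, even if the low-glucose controls look healthy. I will first divide propidium iodide-positive by Hoechst-positive nuclei and compare each recipe with its own control, preparation by preparation. Only a recipe with no excess death and confirmed inhibition goes for sequencing. I expect that to be 10/20 mM, but the evidence for any cutoff is thin, so our counts will decide.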